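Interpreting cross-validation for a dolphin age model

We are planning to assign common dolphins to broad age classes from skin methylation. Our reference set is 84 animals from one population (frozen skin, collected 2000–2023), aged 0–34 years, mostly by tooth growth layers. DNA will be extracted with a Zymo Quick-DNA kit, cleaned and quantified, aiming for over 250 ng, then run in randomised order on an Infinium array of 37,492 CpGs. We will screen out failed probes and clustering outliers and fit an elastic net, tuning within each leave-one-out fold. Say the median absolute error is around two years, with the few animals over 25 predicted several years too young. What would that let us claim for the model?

Let's follow the methylation from skin to predicted age. First it sits in a freezer for up to 23 years, so we might worry that older samples drift. But 5-methylcytosine is a stable covalent mark, and freezing largely stops the enzymes that could alter it. Some DNA may fragment or be lost during cleanup, yet the array reads a ratio of methylated to unmethylated copies over short stretches, and both are lost about equally. To matter, storage would have to shift those ratios consistently at the age-informative sites while the samples still passed screening. That is unlikely, and any added noise is already included in our error.

Next we fit the model. Because tuning happens within each fold, the held-out animal doesn't influence its own prediction, so two years is a fair estimate for comparable samples. It measures agreement with ages derived mostly from teeth, which have some uncertainty of their own.

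Then we reach the oldest animals. Elastic net pulls predictions towards the middle, few animals anchor the upper end, and methylation change tends to slow with age. Underestimating them by several years is therefore unsurprising. Does that change their class? If a 30-year-old reads as 24, it matters with a boundary at 25, but not with an oldest class starting around 15.

So we can claim that the model estimates age with a median error of about two years in similarly handled skin from this population, which supports assigning broad age classes. Half the errors are larger than that, so animals near boundaries will sometimes be misplaced, and we should report class agreement from the held-out predictions. We should keep the oldest class wide and open-ended, state that ages above 25 are underestimated, and avoid claiming precise ages for old animals or maximum lifespan.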